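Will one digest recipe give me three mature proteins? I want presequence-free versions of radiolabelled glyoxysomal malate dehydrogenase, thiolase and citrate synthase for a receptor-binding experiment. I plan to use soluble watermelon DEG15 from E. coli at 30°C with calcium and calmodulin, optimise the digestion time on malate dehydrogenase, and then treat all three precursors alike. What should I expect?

Your pilot lets one member of a set speak for the rest. If that member happens to be the easiest to convert, it will respond even to a catalyst lacking the ability that the others demand, and its success predicts little.

Malate dehydrogenase is the easy member here. Its junction is unusually vulnerable, and both an unrelated protease and DEG15 working as a general protease generate the mature form. Expect a convincing pilot, quite possibly followed by no processing of the other two. You would then be measuring receptor binding with supposedly mature proteins that still carry their signals.

Cutting this precursor in a tube is no evidence of native signal removal, and soluble bacterial DEG15 can lack that activity even with calcium and calmodulin. Run the pilot on thiolase and citrate synthase instead, using 10 µL of fresh enzyme per 10 µL of substrate for three hours and overnight. Require discrete mature-sized products from both, with none in buffer-only or inactive-enzyme lanes. If the batch fails, translate your mature proteins directly from shortened templates.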